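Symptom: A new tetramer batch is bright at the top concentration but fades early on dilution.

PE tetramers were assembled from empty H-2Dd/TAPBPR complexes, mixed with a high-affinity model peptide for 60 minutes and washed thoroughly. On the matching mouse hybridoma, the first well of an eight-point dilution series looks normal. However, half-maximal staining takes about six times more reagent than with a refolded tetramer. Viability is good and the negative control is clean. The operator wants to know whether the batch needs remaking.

Likely cause: Loading was stopped while TAPBPR was still attached. The chaperone widens the groove and lowers peptide affinity around 100-fold, so even an excellent ligand is slow to occupy H-2Dd. Further rinsing will not help, as bound chaperone stays above the membrane with the tetramer.

Remedy: Remake the batch with a longer incubation.

1. Set aside a peptide-free sample. To the remainder, add peptide in tenfold molar excess over H-2Dd monomer and **incubate overnight at 4 °C**. This is the change that matters most. A higher dose or temperature is not an established substitute.
2. Attach biotinylated barcodes if required, then add a tenfold molar excess of biotin for one hour at room temperature.
3. Pass about 1,000 volumes of PBS through a 100 kDa spin filter holding the sample, keeping different specificities apart.
4. Run the retentate and peptide-free sample on SDS-PAGE. Both should contain heavy chain, β2-microglobulin, streptavidin and PE. **Only the peptide-free lane should show TAPBPR, at about 45–50 kDa.** A lane of the suspect batch will test the diagnosis.
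5. If the new batch still shows that band, prolong loading and confirm peptide binding before rewashing.
6. Once the band is absent, the material can be pooled if needed and held at 4 °C for three weeks at most.
7. Repeat the full hybridoma titration with refolded and irrelevant-peptide controls. The top well alone can look normal with a poorly loaded reagent.

What to expect: Complete loading should lower the half-maximal concentration (EC50) by a factor of roughly 2.5. Support for this figure is limited to a single peptide, so compare your own old and new curves. A remaining two- to threefold gap from refolded tetramer is not necessarily a fault and may reflect aggregation of empty molecules. Such reagent should still stain well at 1 µg/mL.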